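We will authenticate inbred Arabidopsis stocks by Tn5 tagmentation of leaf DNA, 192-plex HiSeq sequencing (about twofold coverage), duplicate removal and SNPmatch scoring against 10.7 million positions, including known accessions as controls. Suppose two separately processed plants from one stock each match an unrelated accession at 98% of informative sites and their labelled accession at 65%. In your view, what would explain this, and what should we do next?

Let's follow a piece of leaf DNA through the process. It is released from the cell, waits in buffer, is cut and tagged by Tn5, and is copied with an index before joining 191 other libraries. It may break or be lost along the way, but the alleles on the surviving fragments remain those of the plant. Because that plant is inbred, either chromosome copy almost always tells us the same thing.

Could too few fragments reach the sequencer in such a large pool? At twofold coverage, random sampling would touch roughly 86% of positions. Tn5 bias and duplicate removal lower that, but even a tenth of the panel would give us about a million positions, and thousands of informative sites usually distinguish unrelated accessions. Sparse sampling gives us missing calls and some scattered errors. It cannot plausibly push two libraries to 98% agreement with the same wrong accession, 33 points above the labelled one.

Could our fragment acquire another sample's identity? A little index misassignment or carry-over would add a minority of foreign reads, whereas we need almost complete replacement. A tube swap could do that once, but it would have to happen the same way for two separately processed plants. A general plate or sample-sheet error should also disturb the known controls.

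Provided those controls identify correctly, we conclude that the plants belong to the other accession, or a nearly identical relative, most likely because the seed stock was mislabelled, swapped or contaminated with other seed. The 65% is background allele sharing between accessions. We should quarantine the stock, trace its labels and propagation records, flag work that used it, and obtain and authenticate a replacement. If we want to salvage it, we should genotype more individual plants, since two cannot distinguish complete replacement from a mixed packet.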